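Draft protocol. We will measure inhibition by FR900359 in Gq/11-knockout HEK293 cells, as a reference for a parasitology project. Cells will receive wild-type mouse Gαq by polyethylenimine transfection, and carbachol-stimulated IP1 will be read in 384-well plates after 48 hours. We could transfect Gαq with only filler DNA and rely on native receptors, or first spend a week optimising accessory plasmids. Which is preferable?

Comments. Native Gq might seem likely to confound the result, but the knockout removes it.

A standard setup can also make a less responsive newcomer appear inert, by never driving it above background. Nematode Gαq can behave this way, remaining silent with either RIC-8A or extra M3, so it should get both from the start. Evidence across labs is mixed, and that would need checking for any worm protein.

This requires a mismatch between protein and conditions, however. Yours is mouse Gαq, for which endogenous M3 suffices and neither addition is needed. Take the first option.

1. Transfect mouse Gαq with filler, alongside the usual vector-only dish.
2. After 48 hours, titrate carbachol for 40 minutes at 37 °C in LiCl buffer.
3. Choose an agonist dose from that curve.
4. Titrate FR900359 in three independent transfections, subtracting unstimulated IP1.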